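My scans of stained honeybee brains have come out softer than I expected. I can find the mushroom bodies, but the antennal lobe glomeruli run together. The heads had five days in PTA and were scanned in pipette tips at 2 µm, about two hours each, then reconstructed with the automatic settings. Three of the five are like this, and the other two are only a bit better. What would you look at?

I'd check the reconstruction alignment first, then movement during the scan. Glomeruli are tens of microns across, so 2 µm voxels should show them, and you may be able to rescue the data you have.

Take one slice through the antennal lobes and reconstruct it over a range of centre-of-rotation values, about ten pixels either side of the automatic one, refining in half-pixel steps. Turn smoothing off. If the cuticle snaps into focus, redo each head with its own best value.

If no value works, movement is my main suspect, as heads readily settle in liquid over two hours. Compare the first and last projections, mirroring one for a 180° scan. A shift of more than a pixel or two matters, and doubled cuticle edges point the same way. Software drift correction may recover a simple shift. For rescans, wedge the head gently or set it in 1% low-melting agarose, seal the tip and fix it rigidly to the holder. Warm up the source and let the sample settle for an hour. Equilibrate the head in its mounting liquid overnight so it isn't still changing size.

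If the cuticle is crisp but the brain is soft, look at staining. PTA crosses cuticle poorly, and five days may be too short for a closed head. Bright tissue near the openings with a dim interior gives it away. Cut a window in the capsule away from the antennal lobes, remove the mouthparts, and give it another week in fresh 0.5 to 1% PTA in 70% ethanol, checking with quick scans.

If staining is even but the slices are grainy, try 40 to 60 kV with little filtration and more averaging. The fallback is to dissect out the brain and scan it in a narrower tip, which improves both staining and signal.

Test any change on one head first. A fifteen-minute scan that looks sharper than the two-hour one strongly suggests drift.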